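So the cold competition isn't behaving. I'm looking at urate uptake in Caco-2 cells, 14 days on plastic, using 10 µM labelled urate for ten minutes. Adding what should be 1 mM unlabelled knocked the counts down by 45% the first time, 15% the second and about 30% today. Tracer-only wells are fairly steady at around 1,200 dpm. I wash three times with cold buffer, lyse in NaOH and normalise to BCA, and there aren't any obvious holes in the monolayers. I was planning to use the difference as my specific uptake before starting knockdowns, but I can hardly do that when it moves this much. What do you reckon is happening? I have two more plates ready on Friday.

I suspect your 1 mM urate isn't reliably in solution. Steady tracer-only wells point to the competitor, and urate can dissolve incompletely or precipitate after neutralisation, chilling or thawing. The next candidate is pH, because an alkaline stock can shift the competition buffer by a different amount each time.

You can check both before Friday. Prepare the solution as usual, measure its pH, then spin it and read the supernatant at 292 nm. A 1 in 20 dilution of a true 1 mM solution should give an absorbance of about 0.6 in a 1 cm cuvette. For the experiment, make a fresh 10 mM stock in roughly 20 to 30 mM NaOH and dilute it promptly into warm, HEPES-buffered uptake solution, since urate degrades in alkali. Verify the concentration, match the vehicle and final pH in the tracer-only mix, and keep both off ice.

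The other possibility is that the saturable component is small. Urate transporters such as GLUT9 have Km values in the high micromolar to millimolar range, so 1 mM may compete only partly. Caco-2 cells also export urate through ABCG2, and by ten minutes you may be measuring the balance of influx and efflux.

On the first plate, run 0, 0.1, 0.3 and 1 mM cold urate in quadruplicate, plus 1 mM from a second fresh stock and 1 mM made your old way. If the fresh stocks agree and outperform the old preparation, you have your answer. On the second, compare 2, 5 and 10 minutes with and without competitor, and include an immediate wash-off on ice to measure binding and carryover. Use the earliest linear time with adequate counts. Any spare wells could get 1 µM Ko143 to test for ABCG2 efflux.

If competition remains modest with verified solutions, don't use it to define specific uptake. Compare initial rates in knockdown and non-targeting control cells directly, subtracting the wash-off blank and confirming the knockdown on the day of the assay.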